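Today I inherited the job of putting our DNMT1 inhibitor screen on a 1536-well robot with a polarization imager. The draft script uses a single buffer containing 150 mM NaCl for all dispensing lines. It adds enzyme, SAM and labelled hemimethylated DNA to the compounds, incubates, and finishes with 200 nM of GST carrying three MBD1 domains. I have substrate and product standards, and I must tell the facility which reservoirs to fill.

I need two buffers. Smaller wells will not change the binding chemistry: at 150 mM NaCl this fusion barely distinguishes product from substrate, probably because nonspecific charge interactions dominate. Detection should start at 400 mM NaCl, with protein raised to 1.5 µM to offset weaker binding.

Salt inhibits DNMT1, so the reaction reservoirs get no NaCl. The last dispense becomes an equal volume of 3 µM fusion in 800 mM NaCl. That also stops the reaction and frees DNA from the enzyme, which would otherwise inflate polarization. Imaging follows after 10–15 minutes.

Not every lab sees the same behaviour, so I will verify it on this imager first. Both standards get protein titrations to several micromolar, across 150 to at least 400 mM NaCl. I will choose salt giving widely separated dissociation constants and nearly saturable product, set protein near √(Kweak × Ktight), and confirm that 0–100% product mixtures read linearly.

Hits will go against enzyme-free 1:1 substrate and product to expose compounds that disturb detection.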